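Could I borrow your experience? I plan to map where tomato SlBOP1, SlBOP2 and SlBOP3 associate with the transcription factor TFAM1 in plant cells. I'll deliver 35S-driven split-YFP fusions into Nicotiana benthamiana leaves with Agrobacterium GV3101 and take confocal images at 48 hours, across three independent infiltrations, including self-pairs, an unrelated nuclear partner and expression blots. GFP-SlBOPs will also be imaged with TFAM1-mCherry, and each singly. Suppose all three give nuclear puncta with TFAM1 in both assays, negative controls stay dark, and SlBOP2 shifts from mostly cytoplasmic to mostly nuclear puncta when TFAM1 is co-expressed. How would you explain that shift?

A protein's steady-state location reflects how quickly it enters and leaves each compartment and what holds it there. A mostly cytoplasmic SlBOP2 can still pass through the nucleus, so an abundant nuclear binding partner could retain it and gradually drain the cytoplasmic pool. Split YFP alone might exaggerate this, because the reassembled fluorophore traps even brief encounters. However, GFP and mCherry do not lock together in that way, and the singly expressed proteins show that the shift depends on TFAM1. The dark controls, with expression checked by blotting, also argue against indiscriminate association.

Another possibility is that leaf proteins bridge the pair or recruit both to an existing nuclear body, since N. benthamiana has its own relatives of these proteins. To account for the shift, a host factor would have to accommodate most of a strongly overexpressed SlBOP2 pool, yet do so only when TFAM1 is added. Endogenous developmental regulators are probably scarce in expanded leaves compared with 35S-driven products, and BOP proteins carry BTB and ankyrin domains suited to oligomerisation and binding transcription factors. Host proteins may join the puncta, but they are unlikely to be the main cause. Even a bridged complex would still represent TFAM1-dependent recruitment in plant cells, which is what is being mapped.

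The likeliest explanation is therefore that TFAM1 associates with SlBOP2 and recruits it into nuclear puncta, where multivalent contacts concentrate and retain it. Capture of shuttling SlBOP2 is the simplest route, although import as a preformed complex would give the same images. SlBOP1 and SlBOP3 likewise associate with TFAM1 in the nucleus, while SlBOP2's cytoplasmic starting point makes its recruitment conspicuous. The puncta are consistent with shared condensates, with purified proteins needed only for the further claim that the pair suffices to form them.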